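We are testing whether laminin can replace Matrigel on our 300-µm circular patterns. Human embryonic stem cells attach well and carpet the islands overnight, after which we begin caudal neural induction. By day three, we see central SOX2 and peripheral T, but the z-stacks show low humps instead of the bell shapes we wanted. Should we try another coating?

Best answer: Test lighter seeding before rejecting laminin. Even on Matrigel, carpeted islands mostly make domes, usually with the same correct SOX2 and T arrangement. Markers therefore do not predict shape.

Seed fewer cells, as aggregates, on both coatings. Start 10 µM SB431542 plus 3 µM CHIR99021 once most islands reach about half coverage or more, but before they close. Refresh daily and compare side views after three days, looking for a local peak above a flat base. This timing may not carry over to laminin, so include confluent controls on each coating.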